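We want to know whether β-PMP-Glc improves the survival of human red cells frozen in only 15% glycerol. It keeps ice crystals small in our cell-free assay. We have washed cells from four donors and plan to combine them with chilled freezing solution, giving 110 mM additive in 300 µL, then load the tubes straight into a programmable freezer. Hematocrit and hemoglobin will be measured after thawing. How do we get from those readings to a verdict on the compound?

Begin with what the readings represent. Broken cells release hemoglobin into the supernatant, which occupies a fraction 1 − H of the sample, where H is the fractional hematocrit. It follows that:

Percent integrity = 100 × [1 − (1 − H) × supernatant hemoglobin / total hemoglobin].

Subtracting the glycerol control leaves the additive's protection minus any injury it causes. That difference can be negative, and its sign depends on what happens before freezing.

Glycerol protects about equally across short incubations. The glucoside needs warmth and time, possibly to enter cells or interact with membranes, and may otherwise add osmotic stress. Expect chilled mixing and immediate loading to put it 10–20 percentage points below control. Expect a similar margin above control after 5–10 minutes at room temperature. The design follows from this reversal.

1. Since exposure sets the sign, start with 10 minutes at room temperature, staggering tubes to equalize it. Compare 0, 5, 10 and 30 minutes, warm and cold, each with its own glycerol control.
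2. Since protection and injury need not scale together, test doses above and below 110 mM. Half the dose can be worse than none.
3. Since faster freezing improves the control and can conceal a benefit, complete the slow ramp. Nucleate at −5°C, hold five minutes, cool at 1°C/min to −40 or −50°C, and transfer to −80°C. Thaw parallel tubes before transfer to locate the damage.
4. Thaw at 37°C and choose conditions by the formula above. Neither small crystals nor low hemolysis in unfrozen cells ensures freezing survival.
5. Since the formula ignores oxidation, measure methemoglobin too. Free para-methoxyphenol can leave cells intact with nearly all their hemoglobin oxidized.

The mechanism is unproven, and the timing rests on one compound in small samples without glycerol removal. Repeat step 1 whenever the compound, cells, volume or cooling rate changes. None of this establishes suitability for transfusion.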